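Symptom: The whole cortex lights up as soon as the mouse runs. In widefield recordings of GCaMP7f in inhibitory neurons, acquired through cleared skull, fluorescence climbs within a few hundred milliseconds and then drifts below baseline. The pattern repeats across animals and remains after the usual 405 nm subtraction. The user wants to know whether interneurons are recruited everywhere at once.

Possible cause: Changing absorption by blood can generate both phases without a calcium sensor. Speed does not prove neural origin, and neither does surviving subtraction, because 405 nm light interacts differently with blood and tissue.

Action: Image mice with GFP alone in interneurons, matching skull, illumination, running and processing. Overlay the onset averages region by region, and accept recruitment only where GCaMP clearly surpasses GFP. Where feasible, replace the bone with glass. Limited evidence suggests that this mostly abolishes the false rise but spares the decline, so retain the GFP comparison.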